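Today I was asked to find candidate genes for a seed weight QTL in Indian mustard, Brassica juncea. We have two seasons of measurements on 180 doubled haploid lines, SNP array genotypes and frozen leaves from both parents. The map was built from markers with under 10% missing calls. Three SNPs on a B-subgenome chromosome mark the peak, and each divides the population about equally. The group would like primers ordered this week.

An array call records what a probe bound, and in an allotetraploid that may be either subgenome. If one parent's B segment has been replaced by a duplicate of A, a probe may report A as the other allele. My three SNPs could then map perfectly within DNA that parent lacks. Truly B-specific probes would fail in half the lines, so our filter would have removed them. The first two steps therefore matter most.

1. I will sort the unfiltered markers by physical position and seek a run failing in one parent and the same half of the lines. A few working SNPs inside it do not rule out loss. I will score the run as present or absent and compare seed weights.

2. I will amplify both parents with primers that bind A and B alike and flank distinguishing bases, then Sanger sequence the products. Double peaks indicate both copies, while A-only peaks suggest loss of B. An empty lane from B-specific primers could just be failed PCR.

3. If loss looks likely, I will map roughly tenfold long-read coverage to a contiguous assembly, preferably the other parent's, excluding secondary alignments. Regional depth divided by the chromosome average should be about zero for B and two for A after replacement, or zero and one after simple deletion.

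4. I will split reads that change subgenome at the borders into 15-mers, drop those common to A and B, and place each switch with the remainder. After confirming both junctions by PCR and sequencing, I will make one a genotyping assay and validate it on known heterozygotes.

5. I will list all lost, duplicated and interrupted genes, search the sequence for unannotated homoeologues, and compare sequence and expression copy by copy. Causality will still need functional tests.

The evidence for this comes from one rapeseed locus, with cross-hybridisation only inferred, so my own checks must decide. If neighbours call normally and both depths are normal, I will simply compare alleles.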